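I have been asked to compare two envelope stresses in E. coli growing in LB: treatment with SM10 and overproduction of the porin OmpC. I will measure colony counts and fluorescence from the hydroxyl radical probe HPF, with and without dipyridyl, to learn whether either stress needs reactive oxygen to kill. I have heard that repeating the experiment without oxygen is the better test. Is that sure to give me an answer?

Yes, if killing persists with oxygen demonstrably excluded and little HPF signal left. Reactive oxygen is then not required, though it could contribute in air. I expect that outcome, since both stresses kill about equally well anaerobically while losing most of their signal. A fall in killing would only suggest a role, because anaerobic metabolism is different.

Dipyridyl by itself would make these stresses look like opposites. It lowers signal and death with OmpC. With SM10 in aerated rich broth, it raises signal, DNA breaks and death in at least one strain, despite costing no viability alone. Labs have reported differing effects, so I need to see what ours does. I will cross each stress and its control with 0, 250 and 500 µM dipyridyl, using three independent cultures and unstained samples. Failure to rescue tells me nothing firm unless fluorescence falls to baseline.

I will base the verdict on chelator-free cultures in air and in sealed, argon-purged vials, with anaerobic starters for the vials and an obligate aerobe that must fail to grow there.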